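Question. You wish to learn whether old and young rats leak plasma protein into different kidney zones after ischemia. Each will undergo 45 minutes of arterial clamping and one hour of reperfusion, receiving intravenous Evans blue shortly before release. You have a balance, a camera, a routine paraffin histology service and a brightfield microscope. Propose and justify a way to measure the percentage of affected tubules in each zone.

Model answer. Resolving tubules means moving from an intact organ to a few micrometres of solvent-treated tissue. Whenever a tracer makes that journey, it may be washed away or become too faint to see, and its absence then says little about its cargo.

Counting blue tubules would therefore risk finding almost no leak at either age, erasing any zonal difference. Qualitative evidence in rats shows that escaped dye can indeed go unseen, although thinness and extraction remain only plausible reasons. Vessels and their red cells stay blue, which makes the slide misleadingly reassuring.

The dye in a section marks incoming blood, and leaked albumin should be located with an antibody. Weigh, bisect and photograph each kidney for gross leak, then immunostain sections for albumin, quenching endogenous peroxidase and including no-primary controls on injured tissue. Adjust the dilution until nonischemic kidneys show only light staining of vessels and small droplets. In each zone, including the corticomedullary boundary, report the percentage of tubules with luminal or diffuse cytoplasmic staining, alongside nonischemic controls of the same age.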